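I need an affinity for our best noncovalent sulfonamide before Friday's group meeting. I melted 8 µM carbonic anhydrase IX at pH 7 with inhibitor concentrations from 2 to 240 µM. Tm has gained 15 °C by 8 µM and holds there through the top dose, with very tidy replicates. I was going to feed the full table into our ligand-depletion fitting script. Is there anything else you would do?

Make the model pass through just the inhibitor-free Tm and the first saturated point, near 8 µM, after verifying the active protein concentration. Equilibrium predicts a continuing rise, so your plateau may reflect slow dissociation. Because inferred Kd scales with free ligand, fitting everything could inflate it tenfold or more.

This anchoring has little validation, so repeat at pH 5, where binding is weaker, with matching unfolding parameters. Divide each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), using the sulfonamide and zinc-water pKa values respectively. Agreement within about twofold supports your number. Otherwise, present it as unconfirmed.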